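Ethidium uptake is meant to show that the P2X7 receptor has opened a large pore in a cell's membrane. However, this small dye also enters some cells, by an unknown route, that keep out the bulkier TO-PRO-3. In general, a readout that demands less than the full function will award some failures a pass.

**Exercise**

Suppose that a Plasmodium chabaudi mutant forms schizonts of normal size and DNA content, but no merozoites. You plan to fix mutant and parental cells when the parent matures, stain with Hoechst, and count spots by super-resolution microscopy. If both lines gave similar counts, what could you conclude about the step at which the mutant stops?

**Solution**

Ask what the least is that a cell must do to give the signal, because failure beyond that point is invisible. Ethidium entry needs only some permeability, and separate spots need only chromosome segregation, which Plasmodium performs inside an intact envelope. Divided nuclei, like the large pore, require more. Concluding that only segmentation fails could therefore overrate the mutant's progress. This is a suspicion carried over from P. berghei, and sharper DNA images cannot resolve it.

You may conclude that chromosomes segregate, but the foci may still share nuclei. Count Giemsa nuclei and Hoechst foci separately from each culture, setting the top bin from mature P. chabaudi controls. A shortfall mainly in the Giemsa count would suggest that the final division fails. Giemsa is not simply a stricter dye, though, because it can blur neighbouring nuclei together. Report both counts, and image the envelope to decide.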